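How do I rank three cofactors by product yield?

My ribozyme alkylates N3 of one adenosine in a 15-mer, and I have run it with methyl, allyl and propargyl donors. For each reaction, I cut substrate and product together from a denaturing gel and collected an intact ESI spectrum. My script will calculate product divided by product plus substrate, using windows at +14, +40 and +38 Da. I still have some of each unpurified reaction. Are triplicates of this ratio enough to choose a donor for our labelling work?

Your N3 adducts went through a denaturing gel before measurement, so much of the product will lie outside those windows, and the loss differs by donor. Replicates cannot fix that bias.

N3 alkylation makes C2 vulnerable to water. The ring opens to a formamide, which then deformylates to a stable aminoimidazole. For propargyl, this appears essentially complete after gel purification: +38 becomes +28, without stopping at +56. Your script could score an excellent propargyl donor near zero. Methyl and allyl convert only partly, so they would be undercounted by different amounts.

1. Give each donor three windows, for the intact, hydrated and deformylated forms. Use +38.02, +56.03 and +28.03 for propargyl, +40.03, +58.04 and +30.05 for allyl, and +14.02, +32.03 and +4.03 for methyl.

2. Sum the three areas to get P, and calculate P/(P + S), where S is unmodified substrate. The methyl +4 species overlaps the substrate's isotope envelope, so fit the envelopes together. Treat the yields as approximate, since ionisation efficiencies may differ.

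3. Measure your desalted crude reactions and an unmodified control. A 10 Da drop on purification supports the assignment, and the summed yields should roughly agree before and after the gel. Do not discard +28 as dimethylation, formylation or alkyne damage.

4. Click a little propargyl product to biotin azide with copper and look for a gel shift. The aminoimidazole still reacts, so it counts as useful product.

5. If the assignment remains doubtful, digest to nucleosides and extract positive-mode m/z 296.13 (deformylated), 324.13 (formamide) and 306.12 (intact). Compare any persistent 306.12 with N1, N6 and 2′-O standards by retention time. Do not rank donors by product UV area, since this nucleoside appears to absorb weakly at 260 nm and can co-elute with guanosine.

The mechanism is inferred, and neither its rate nor the responsible purification step is established. Keep all three windows even if you drop the gel.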